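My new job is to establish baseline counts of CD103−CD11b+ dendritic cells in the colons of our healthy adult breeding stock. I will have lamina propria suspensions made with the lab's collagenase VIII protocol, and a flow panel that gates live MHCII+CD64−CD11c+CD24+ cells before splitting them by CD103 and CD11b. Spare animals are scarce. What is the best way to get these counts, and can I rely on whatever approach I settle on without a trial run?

These counts arise by removing CD64+ cells and calling the remaining gated cells dendritic cells (DCs). In healthy mouse colon, that leaves in macrophages that lack CD64, F4/80 and CD88. They carry CD14, but so do some DCs, so I cannot simply dump CD14.

I will stain CD14 and CD26 together, with a CD26 isotype control. After excluding Ly6C+, CD64+ and CD88+ cells, I will divide my final gate into CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages.

Which parts can I trust untested? Those identities are established for healthy colon digested with Liberase. Keeping CD14 out of the dump, matching regions and measuring each mouse need no trial either. Whether the same pattern appears after our collagenase digestion is not established, so that part needs a check.

I will stain a few samples first and inspect the CD64− gate before any CD14 exclusion. If CD14+ cells are negligible there while conventional macrophages stain well for CD14, I will keep our gate for this protocol. Otherwise, I will count all three populations separately.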